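Anyone screening drugs against liver flukes would naturally take a motionless fluke for a dead one. Yet paralysed flukes can keep intact membranes and active enzymes for days. Stopping movement is an easier achievement than killing, and whenever we score the easier achievement, we give a treatment too much credit.

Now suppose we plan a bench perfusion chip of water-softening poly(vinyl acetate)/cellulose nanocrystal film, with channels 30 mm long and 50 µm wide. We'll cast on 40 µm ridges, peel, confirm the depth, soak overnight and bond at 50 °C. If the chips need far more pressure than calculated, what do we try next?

Our confirmed depth is the motionless fluke. It shows that molding worked, and we've quietly credited it with surviving the seal. Believe it, and we'll go hunting for debris or buy a stronger pump. In fact these cast channels come out of soaking and bonding with a quarter to half of their depth, and merely halving the height raises the predicted resistance about fivefold.

With flukes, a better test is enough. We need a better film as well. Leave it on the mold after drying, press it at 90 °C for one hour, cool it, and only then peel. Press the cover on its slab. Your grooves will look a little shallower, but they'll hold their shape. Cut a bonded chip across, measure the height there, and redo the pressure calculation with that number.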